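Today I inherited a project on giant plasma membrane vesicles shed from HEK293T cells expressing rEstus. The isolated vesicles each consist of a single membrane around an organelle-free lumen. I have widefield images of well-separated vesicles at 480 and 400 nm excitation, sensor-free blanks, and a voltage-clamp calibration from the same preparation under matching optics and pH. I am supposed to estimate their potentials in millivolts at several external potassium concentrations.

The standard approach is to average each whole object and divide F480 by F400, and in intact cells this can give falsely depolarized values. Sensor in compartments such as endosomes can hide at 480 nm while adding voltage-insensitive light at 400 nm, which no sensor-free blank can remove.

That requires internal compartments, though, and my vesicles have only their bounding membrane. Sensor light in the middle of an image comes from the top and bottom of that same membrane, at the same voltage. I can use whole-vesicle regions as usual.

After leaving out the first second or so of illumination, I will draw one region around each vesicle and copy it to both channels. I will subtract the backgrounds, checking the weak 400 nm signal against the blanks, and take the ratio R. The clamped vesicles get the same treatment and a fit to R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)]. I will read voltages from that curve, flag any near its plateaus, and plot them against potassium concentration.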